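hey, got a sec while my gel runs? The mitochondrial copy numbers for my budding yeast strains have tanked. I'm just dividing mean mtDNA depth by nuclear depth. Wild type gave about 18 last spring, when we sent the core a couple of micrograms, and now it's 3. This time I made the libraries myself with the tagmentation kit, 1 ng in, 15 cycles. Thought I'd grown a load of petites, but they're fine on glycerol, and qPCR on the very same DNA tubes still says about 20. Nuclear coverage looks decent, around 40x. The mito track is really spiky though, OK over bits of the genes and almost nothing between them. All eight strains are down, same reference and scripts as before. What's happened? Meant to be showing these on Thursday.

Your library prep has almost certainly lost the mtDNA reads. Yeast mtDNA is about 83% AT, and tagmentation plus 15 cycles strongly disfavours the especially AT-rich intergenic stretches, hence the spikes. Your qPCR says the copy number is fine.

For Thursday, run qPCR on all eight strains and show that, with one coverage track to explain the discrepancy. You can also compare the best-covered mitochondrial coding windows with nuclear windows of similar GC, but only as a rough check. Don't scale everything up to wild type, because the bias can vary between libraries.

For sequencing numbers, send the core a microgram or two for PCR-free, mechanically sheared libraries, including last spring's DNA if there's any left. If DNA is short, use a ligation prep with minimal cycles of KAPA HiFi.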